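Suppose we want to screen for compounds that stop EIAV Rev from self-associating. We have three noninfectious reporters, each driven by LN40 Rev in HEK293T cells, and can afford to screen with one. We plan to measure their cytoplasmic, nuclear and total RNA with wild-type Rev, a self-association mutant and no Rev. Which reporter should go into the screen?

Export requires Rev to reach the nucleus, then assemble sufficiently on the RNA. A mutant's deficit therefore reflects assembly only if localization is adequate. L95D disrupts both steps in human cells, failing even on short mat RNA, which tolerates poor multimerization. It could make any reporter look suitable.

It follows that we need normally localized E109K, or L95D with a C-terminal SV40 nuclear localization signal, which partly restores localization, against equally tagged wild type. Both fare worse on longer RNAs, so measure all three reporters. Screen with one whose export deficit clearly exceeds mat's.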